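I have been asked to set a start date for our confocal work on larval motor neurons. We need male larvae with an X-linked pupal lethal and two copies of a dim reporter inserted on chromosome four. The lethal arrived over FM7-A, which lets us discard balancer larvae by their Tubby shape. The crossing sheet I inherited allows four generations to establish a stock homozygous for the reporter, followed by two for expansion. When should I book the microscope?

FM7-A appears on the same line as a homozygous fourth, and that combination stops the schedule. This balancer is an X;4 translocation whose males depend on an unmarked fourth bearing their X tip and rDNA. Two reporter chromosomes would displace it, killing the only males that can father this stock. Surviving balancer males would keep passing on a fourth without the reporter, so larval reporter dose would vary. I will move the lethal over a fluorescent FM7c, fix the reporter afterward, and book imaging once that stock breeds true.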